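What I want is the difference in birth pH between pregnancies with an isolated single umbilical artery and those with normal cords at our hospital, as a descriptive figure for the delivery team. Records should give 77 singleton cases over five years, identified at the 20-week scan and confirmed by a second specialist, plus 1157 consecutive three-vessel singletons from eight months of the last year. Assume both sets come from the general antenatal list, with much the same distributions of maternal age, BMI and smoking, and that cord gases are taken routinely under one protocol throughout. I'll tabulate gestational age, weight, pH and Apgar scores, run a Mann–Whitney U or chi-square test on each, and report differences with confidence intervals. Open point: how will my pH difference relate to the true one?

If your figure turned out wrong despite tidy tables, I would look first at which vessel was sampled, since a shared protocol cannot guarantee that. Venous pH is roughly 0.08 higher than arterial, and accidental venous sampling might differ between cord types. However, even a ten-percentage-point imbalance would shift the difference by only about 0.008. A single artery is usually enlarged and easy to sample, so a large imbalance is unlikely.

The unequal collection periods could also matter if labour management changed, but the average pH would need to drift by a few hundredths, which is unlikely in one hospital with consistent sampling. Maternal age and BMI could hide an association only if they differed appreciably between groups, and yours are similar. Any earlier delivery or lower weight among cases is part of the difference you want to describe.

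Your estimate should therefore sit close to the true difference at your hospital, with no substantial bias expected in either direction. Assuming a standard deviation of roughly 0.07, the 95% interval will be about ±0.016 pH units, limited mainly by the 77 cases. Report it as an unadjusted difference, using the Hodges–Lehmann estimate and interval to match your Mann–Whitney test.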